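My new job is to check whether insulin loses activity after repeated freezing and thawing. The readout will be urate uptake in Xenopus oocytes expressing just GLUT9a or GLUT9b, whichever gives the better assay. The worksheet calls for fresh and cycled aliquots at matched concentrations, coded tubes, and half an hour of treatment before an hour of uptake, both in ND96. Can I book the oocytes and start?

To detect lost potency, I need intact material to give a clear signal. This assay gets its signal from a receptor and pathway that come with the cell, and their output may depend on ordinary ingredients of the medium. If the output is already near the floor, good and spoiled samples will be indistinguishable.

That's my position with oocyte insulin receptors in ND96. Even fresh hormone does little to either isoform there. I could pass damaged aliquots as equal to fresh ones, or throw out a sound stock as dead. I'd also be likely to reject GLUT9a as the poorer reporter.

The worksheet needs changing first, because just 2 mM K⁺ can bury a response of severalfold. It probably acts on signalling, although that isn't settled. I'll keep ND96 for expression, then do treatment and uptake in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. I'll titrate fresh insulin in both media, each with untreated and water-injected controls, and compare aliquots at a dose below saturation.

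Without K⁺, GLUT9a should give the bigger ratio, but largely because its baseline is lower than GLUT9b's. Before choosing a reporter, I'll subtract background and compare the absolute insulin-induced increments alongside the fold changes.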